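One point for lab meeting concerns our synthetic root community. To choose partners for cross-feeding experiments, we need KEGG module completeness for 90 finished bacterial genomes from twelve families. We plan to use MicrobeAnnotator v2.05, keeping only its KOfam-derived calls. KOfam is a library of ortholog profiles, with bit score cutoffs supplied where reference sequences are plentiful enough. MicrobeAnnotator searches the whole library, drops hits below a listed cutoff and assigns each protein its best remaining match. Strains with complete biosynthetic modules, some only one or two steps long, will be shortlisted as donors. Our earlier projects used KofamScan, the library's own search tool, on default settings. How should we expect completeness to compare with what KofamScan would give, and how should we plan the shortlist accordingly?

My first expectation is that the same profiles and cutoffs should give nearly the same completeness. That holds only if both tools treat every profile alike, though, and cutoffs exist only where reference sequences were plentiful. What happens to the other profiles?

From what I know of KofamScan, its default confident assignments require a hit to meet a listed threshold, so a profile without one yields no accepted call. MicrobeAnnotator, as described, searches everything and drops hits below a listed cutoff. A hit to a profile with no cutoff has nothing to fall below, so it survives. A protein with no convincing match could then take its label from a weak resemblance to one of those profiles. Keeping only KOfam-derived calls does not help, because these are KOfam calls.

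There is a pull in the other direction. KofamScan can accept several orthologs for one protein, while keeping only the best match could lose one activity of a bifunctional enzyme. That affects a limited set of proteins, however, whereas every genome has many proteins with no passing hit, each available for a weak assignment. I expect the gains to outweigh the losses, although their effect depends on how many profiles without cutoffs belong to our modules.

Assembly gaps cannot explain a difference, since the genomes are finished and both tools would see the same proteins. Having twelve families will not average the problem away either, because relatives could share a false call and make it look like a conserved trait. Short modules worry me most. One bad assignment can complete a one-step or two-step module, and selecting complete modules would favour exactly those errors, giving us donors that cannot make the metabolite.

I am fairly confident that MicrobeAnnotator will report higher completeness overall, with some individual modules lower, but I cannot say by how much. At lab meeting I will propose removing hits to profiles without cutoffs before choosing best matches, then recomputing completeness and shortlisting from that table. Modules that depend on the removed hits will count as unresolved and will not qualify a donor.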